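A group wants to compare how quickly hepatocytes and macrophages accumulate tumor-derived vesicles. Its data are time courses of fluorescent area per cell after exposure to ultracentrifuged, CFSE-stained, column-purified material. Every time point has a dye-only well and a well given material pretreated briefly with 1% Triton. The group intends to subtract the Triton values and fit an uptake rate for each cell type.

Cellular fluorescence arises from background and from any labeled protein large enough to elute in the collected fractions. Assuming the contributions add, untreated signal is U = B + V + A, where B is background, V comes from vesicles, and A comes from aggregates.

After detergent, T = B + sV + A′, where s is the surviving share of vesicle signal and A′ comes from aggregates that remain or newly form. Therefore:

U − T = (1 − s)V + A − A′.

Subtraction reliably recovers V only if lysis is complete and aggregate signal is unchanged. Brief treatment can leave T near U, giving fitted rates near zero despite real uptake. Dye-only wells estimate B and reveal neither s nor A′.

Before fitting, compare the eluates by particle counting, fluorescence, and electron microscopy. Bilayers after treatment indicate survival, so pilot stronger lysis. Fluorescent particles without bilayers suggest aggregates, so try gradient purification. Which cause usually dominates is unknown. Until it is resolved, fit U − B and report accumulation rates of CFSE-labeled material, which the two cell types may handle differently.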